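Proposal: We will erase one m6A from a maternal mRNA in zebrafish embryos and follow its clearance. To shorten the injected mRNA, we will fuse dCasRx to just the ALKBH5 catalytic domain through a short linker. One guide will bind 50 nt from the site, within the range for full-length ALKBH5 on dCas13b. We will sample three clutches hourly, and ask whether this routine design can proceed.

Review: The protein has been redesigned, but its operating range has been retained. Expectations formed on one class of object pull predictions toward that class. Vessel-tracing software trained on chick membranes and eyes, for instance, can draw one thick skin vessel as a mesh of small ones, possibly because such widths are unfamiliar.

Here the training example is a far-reaching editor, so I suspect that reach is overestimated. Normal clearance could then be mistaken for evidence that the mark is irrelevant.

With dLwaCas13a closely linked to this same domain, limited evidence says that the spacer must cover the methylated adenosine, and that a 3-nt gap can abolish editing, although ALKBH5 favours unpaired RNA. Whether dCasRx behaves likewise needs testing. Before the time course, please tile two or three overlapping guides and flanking ones at about 3, 20 and 50 nt. Assay the site by SELECT against non-targeting and inactive-enzyme controls, and proceed with whichever guide demethylates best.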